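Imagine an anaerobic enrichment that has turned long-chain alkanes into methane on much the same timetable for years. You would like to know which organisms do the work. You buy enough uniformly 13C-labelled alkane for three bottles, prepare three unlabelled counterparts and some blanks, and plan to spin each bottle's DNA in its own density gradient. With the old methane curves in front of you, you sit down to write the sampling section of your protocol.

Ask yourself what those curves were measured on. Every one came from unlabelled substrate. On nearly pure 13C, an alkane culture may need an extra month or two, even though textbook carbon isotope effects are tiny. One shared date can then give you both weak labelling and mismatched communities.

Write your endpoint as a conversion, meaning methane above the blank divided by theoretical yield. Ideally, you track both treatments and stop each when it arrives. Call the historical time T, and permit the labelled bottles up to twice that.

If tracking is impossible, trade replication for coverage. Controls come off at 0.9T, T and 1.15T. Labelled bottles need a longer reach, so they come off at 1.05T, 1.4T and 1.7T. Determine conversion before extraction, and judge heavy-fraction enrichment between equally advanced bottles, remembering that label spreads by cross-feeding at the plateau.

We do not know why the delay occurs, the evidence is slim, and it does not affect every substrate. If your own two curves overlap, harvest them together.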